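"The reporter didn't dim, so the compound does nothing." That reading loses real inhibitors of bacterial protein secretion. Secretion can drop by a third or more with the reporter unchanged, probably because the feedback linking them requires a severe block. Whenever partial function produces the whole signal, equal signals can hide unequal function.

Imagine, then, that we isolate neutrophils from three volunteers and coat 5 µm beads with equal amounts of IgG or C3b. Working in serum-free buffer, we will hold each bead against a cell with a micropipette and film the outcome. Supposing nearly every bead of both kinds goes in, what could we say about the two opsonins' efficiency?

Notice that every encounter is arranged to succeed, so a middling stimulus might score as well as an excellent one. Our film would then overlook a weak opsonin just as the reporter overlooks weakened secretion, and we would wrongly call the two equivalent.

We could say only that both support engulfment on a pipette. In suspension, most bound IgG beads enter while many C3b beads don't, though the reason for the discrepancy is unproven. To rank them, shake ten fluorescent beads per cell at 37°C for 10–25 minutes, using subsaturating coatings. Chill, quench the outside beads in half the sample, and find what fraction of cell fluorescence survives. Use the mean over all neutrophils, because a single swallowed bead keeps a cell "positive".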